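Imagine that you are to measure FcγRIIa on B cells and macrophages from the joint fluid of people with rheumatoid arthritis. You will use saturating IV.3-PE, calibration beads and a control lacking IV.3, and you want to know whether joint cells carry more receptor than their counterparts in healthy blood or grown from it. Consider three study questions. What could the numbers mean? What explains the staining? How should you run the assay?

**1. What could the numbers mean?** A rushed reading would call all the signal FcγRIIa, when some may be FcγRIIb. Saturating IV.3 binds FcγRIIb on healthy blood B cells, and a control lacking IV.3 cannot subtract that. The extent in inflamed joints is not established, so treat it as something to check for.

**2. What explains the staining?** IV.3 probably recognizes FcγRIIb through its antigen-binding site, but that is unproven, and binding through its Fc is also possible. The answer does not alter the procedure. Either way, clone 2B6 efficiently blocks the staining of blood B cells.

**3. How should you run the assay?** Apply Fc block, then unlabeled 2B6 N297Q at 10 µg/mL, then IV.3. Stay at saturation so that FcγRIIa is fully counted. Laboratories have reached different results, so begin with duplicate tubes with and without 2B6, alongside the no-IV.3 control. A drop beyond replicate scatter, with classical monocytes holding steady, shows that blocking helps but does not reveal how IV.3 attaches. Block both the joint and the comparison samples unless several donors show no difference.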